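Lead ions sprayed into a mass spectrometer can capture chlorine and make it measurable. Phosphorus consumes these reagent ions while largely sparing the chlorine signal, probably because lead phosphate ions capture chlorine too. An analyst who divides by the remaining reagent reports too much.

An immunologist can be similarly misled when comparing mutant and normal B cells within one mouse. Stronger mutants can hold back the normal cells, possibly by monopolising T cell help, and so appear more improved than they are. In both cases the benchmark suffers from the very surroundings it was supposed to control for.

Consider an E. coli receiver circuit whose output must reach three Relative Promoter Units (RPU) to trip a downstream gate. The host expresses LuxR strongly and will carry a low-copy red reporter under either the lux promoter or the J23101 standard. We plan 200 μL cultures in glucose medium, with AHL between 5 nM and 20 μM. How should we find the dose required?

The benchmark could again be placed in the sample's surroundings, where anything that depresses it selectively will flatter the sample. Read J23101 for the reagent ions or normal cells, and activated LuxR for the phosphorus or competitor. A weakened standard would let the receiver reach three units on paper at a dose too low to trip the gate.

Although called constitutive, J23101 can be repressed by LuxR plus AHL, losing roughly three-quarters of its activity at the top of this range. Supply the reference with solvent and no AHL. Calculate background-corrected fluorescence gain per unit time per OD during exponential growth, divide each receiver value by that one reference, and read off the dose. A dose-matched reference is useful only for diagnosing repression.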